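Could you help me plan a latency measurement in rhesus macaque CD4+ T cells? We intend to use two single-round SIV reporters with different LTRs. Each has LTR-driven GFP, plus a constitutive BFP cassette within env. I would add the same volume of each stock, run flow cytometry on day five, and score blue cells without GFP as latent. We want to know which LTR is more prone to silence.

Compare each reporter's tat/rev RNA with that of its unmodified parent before infecting the macaque cells. In HIV-1 reporters, a cassette between the tat/rev coding exons can deplete Tat and Rev and create artificial latency. Findings differ among labs, but SIV splits these genes in the same way, so your constructs need the check. Otherwise, you could attribute silence to an LTR when the marker is responsible.

Transfect reporters and parents in parallel. Run RT-qPCR on DNase-treated RNA with SIV-specific assays for spliced tat, spliced rev and the two combined, normalizing each to gag. Keep a reporter whose values are close to its parent's. If they are much lower, shift BFP downstream of the second coding exons and measure again.

Replace the equal volumes with a titration, too. Stocks differ in infectivity, and a higher dose can shrink the latent fraction. For each reporter, plot the GFP-positive share of infected cells against the percentage infected. Call one LTR more prone to silence if its curve lies lower at the same total infection.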